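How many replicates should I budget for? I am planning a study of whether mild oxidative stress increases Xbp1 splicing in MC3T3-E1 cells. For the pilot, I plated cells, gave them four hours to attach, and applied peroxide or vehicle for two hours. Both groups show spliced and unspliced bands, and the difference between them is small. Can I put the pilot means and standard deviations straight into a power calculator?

**Best answer:** Redo the pilot first, because its effect size may be misleading. Passaging itself makes MC3T3-E1 cells splice Xbp1 as they spread, even without trypsin. This peaks around six hours after plating, exactly when you harvested, and subsides by 24 hours. The raised background could mask a peroxide response, and subtracting vehicle may fail as splicing saturates. Seed at least a full day before treatment, keep the cells subconfluent, and harvest both groups together. Calculate spliced/(spliced + unspliced), then base your replicate number on the new difference and its variability across independent experiments.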